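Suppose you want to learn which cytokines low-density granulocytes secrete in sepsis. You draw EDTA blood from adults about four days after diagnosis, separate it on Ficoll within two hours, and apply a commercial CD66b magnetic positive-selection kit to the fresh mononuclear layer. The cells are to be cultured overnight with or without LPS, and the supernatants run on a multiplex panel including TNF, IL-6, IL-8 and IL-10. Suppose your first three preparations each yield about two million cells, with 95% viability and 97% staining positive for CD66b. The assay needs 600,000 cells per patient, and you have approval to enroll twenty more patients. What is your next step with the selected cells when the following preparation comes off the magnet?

Two million cells at 95% viability comfortably covers the assay, so the question is what that 97% represents. The stain reports CD66b on an event, which is the same property the magnet selected. It would count mature neutrophils, immature forms, eosinophils, and a monocyte with a granulocyte stuck to it. It says nothing about the identity of the remaining 3%.

Immature forms belong in the population you want, and eosinophils are usually scarce in sepsis. Processing within two hours limits artificial shifts in density. Bead binding might activate the cells somewhat, but both culture conditions share that exposure, so I would not abandon the kit over it.

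Monocytes are harder to dismiss. They are plentiful in the starting layer, and they can take up beads or travel in aggregates. The multiplex measures cytokine in the well, whichever cell made it. After LPS, a monocyte can release vastly more TNF, IL-6 and IL-10 than a neutrophil, so even one or two percent could supply much of your signal. Sepsis may blunt their response, but you cannot count on it silencing them. IL-8 would be less vulnerable, and the unstimulated well cannot rescue the other three, because LPS stimulates the contaminants too.

Simply counting monocytes would leave you unable to assign the cytokines. You have enough surplus to remove them, since losing half the preparation still leaves a million cells. A second CD66b pass would tend to retain the same aggregates, whereas sorting can reject them.

I would take the next preparation straight to a gentle flow sort for live, single, CD66b-positive cells with granulocyte scatter, excluding CD14-bright events, and then culture them. Reanalyze a small aliquot specifically for monocytes, aiming below 0.1%, and confirm that 600,000 viable cells remain. I cannot say that your earlier preparations contained monocytes, but I am quite confident the risk justifies this step before you spend twenty more patients.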